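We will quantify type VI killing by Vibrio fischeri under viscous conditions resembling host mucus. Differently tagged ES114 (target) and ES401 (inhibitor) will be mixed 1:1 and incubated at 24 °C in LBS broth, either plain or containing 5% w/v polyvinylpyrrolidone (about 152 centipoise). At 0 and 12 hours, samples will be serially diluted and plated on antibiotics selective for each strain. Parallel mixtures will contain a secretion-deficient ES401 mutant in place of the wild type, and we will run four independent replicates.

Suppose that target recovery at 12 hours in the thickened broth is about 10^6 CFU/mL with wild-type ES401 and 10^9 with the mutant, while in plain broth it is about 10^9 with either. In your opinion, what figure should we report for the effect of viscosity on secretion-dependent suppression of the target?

Report about a 1,000-fold, or 3 log10, increase in secretion-dependent suppression in the thickened broth relative to plain broth.

The appropriate measure is target recovery with the mutant divided by recovery with the wild type. This is 10^9/10^6, or 1,000, in thickened broth and 10^9/10^9, or 1, in plain broth. Dividing the first by the second gives the effect.

Polyvinylpyrrolidone could in principle slow target growth or lower colony counts through clumping. However, the target reaches 10^9 CFU/mL alongside the mutant in both media, so neither effect is appreciable on this scale. The loss requires both the thickened medium and a working secretion system.

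Calculate the log difference for each of the four replicates, adjusting for any differences in starting counts, and give the mean with its confidence interval. State the condition as 5% polyvinylpyrrolidone, about 152 centipoise, at 12 hours and 24 °C. Suppression is the right word, since the endpoint includes both killed cells and the offspring they would have produced.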